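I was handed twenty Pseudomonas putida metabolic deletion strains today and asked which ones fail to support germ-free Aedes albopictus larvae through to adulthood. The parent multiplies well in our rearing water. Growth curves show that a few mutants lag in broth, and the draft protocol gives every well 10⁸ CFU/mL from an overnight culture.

That many broth-grown cells would probably be a meal in themselves, and a defective mutant could look entirely normal. I'll start all twenty near 10³ CFU/mL, once I know wild type works there, so their biomass gets built from the larval diet. I can handle the laggards by plating water and washed larvae over time. Poor development with normal counts points to metabolism, while low counts call for intermediate doses. I'll keep 10⁸ as a rescue comparison, which also checks whether masking, known from little evidence, occurs in this pairing.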